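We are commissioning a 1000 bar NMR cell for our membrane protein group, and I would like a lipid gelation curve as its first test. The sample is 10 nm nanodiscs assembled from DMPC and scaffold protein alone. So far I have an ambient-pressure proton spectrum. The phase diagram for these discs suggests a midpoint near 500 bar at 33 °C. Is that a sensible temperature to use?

Yes, go ahead at 33 °C. That diagram needs correcting when a protein is embedded in the bilayer, where it disorders neighboring lipids and can delay gelation by roughly 600 bar. Your discs contain only lipid and scaffold, which is what the diagram already describes.

The ordinary estimate therefore applies: 60 bar/°C × (33 − 25) °C gives about 480 bar, nicely centered in your range. Collect a proton spectrum every 100 bar after a 15-minute wait, and read the midpoint from the sigmoidal inflection in acyl-chain intensity.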